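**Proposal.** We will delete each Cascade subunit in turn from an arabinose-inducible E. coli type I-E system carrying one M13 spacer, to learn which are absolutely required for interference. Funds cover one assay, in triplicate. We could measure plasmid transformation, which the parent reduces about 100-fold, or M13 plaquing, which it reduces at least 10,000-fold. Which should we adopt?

**Review.** Both figures describe the intact system, whereas your claim will concern impaired ones. A test that displays a strong response beautifully may never be triggered by a weaker one, turning a difference of degree into an apparent absolute. Embryonic neurons show this on stripes of guidance protein: a dose that repels one population leaves another seemingly indifferent, although it gathers on stronger stripes.

Your deletions risk being that second population. A strain missing a subunit can give no phage protection and still cut transformation about tenfold. Presumably a plaque's repeated infections conceal partial defence, while a colony depends on establishment in one cell. Plaques could therefore make a helpful subunit seem indispensable.

Adopt transformation, although the evidence for its advantage is limited. Supply mature guides independently of processing, since the Cas6e deletion would otherwise lack them, and induce cas and guide expression before making three independent competent batches, including parent and no-spacer strains. Give aliquots 10 ng of empty, target or escape-mutant plasmid, and confirm that the last transforms like the first. Score log10(empty/target efficiency), corrected for the no-spacer value. As a working rule, call a deletion inactive only if its confidence interval includes zero and excludes 0.5, about threefold.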